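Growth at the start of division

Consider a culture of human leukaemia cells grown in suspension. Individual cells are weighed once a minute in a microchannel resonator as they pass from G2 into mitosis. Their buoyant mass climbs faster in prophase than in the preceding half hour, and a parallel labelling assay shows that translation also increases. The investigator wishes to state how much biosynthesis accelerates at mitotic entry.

Cells swell on entering mitosis, and solutes accompanying the water may supply the extra mass, even while translation rises. Repeat the weighing with vehicle and with the sodium–proton exchange inhibitor EIPA, starting at 10 µM one to four hours before mitosis. Verify that swelling is suppressed and G2 growth preserved, and measure translation under both conditions. If the excess disappears with translation unchanged, report it as swelling-associated and use the inhibited rate for biosynthesis. If translation falls too, the contributions remain unresolved. This control has had little testing, so validate it in each line.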